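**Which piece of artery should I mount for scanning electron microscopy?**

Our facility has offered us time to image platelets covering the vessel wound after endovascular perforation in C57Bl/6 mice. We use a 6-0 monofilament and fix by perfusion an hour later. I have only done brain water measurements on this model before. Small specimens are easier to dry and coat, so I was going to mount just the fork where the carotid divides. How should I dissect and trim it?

**Best answer**

Mount the entire intracranial internal carotid artery (ICA), beginning at the carotid canal. In C57Bl/6 mice, the filament usually appears to pierce the proximal part of this vessel, so trimming to the fork could discard most of your wounds.

Just inside the skull, the ICA bends. The turn required is 180° minus the angiographic angle, roughly 55° in this strain, and a stiff filament probably goes through the wall instead. The site varies between animals and probably with strain or filament size.

1. Map your own exit sites in freshly euthanized pilots of the same strain, using your usual filament. Advance about 2 mm past resistance and leave it there, because an empty hole is hard to find. Resistance can arise at the bend or be absent, so it does not prove you reached the fork.
2. Open the skull laterally from the foramen magnum, lift off the calvarium, and press gently on the cerebellum to ease the brain off the base.
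3. Follow the filament from the canal, note where it emerges, and snip it before removing the brain.
4. For your imaging specimens, divide the ICA flush with the canal's inner opening while looking directly at it. This cut matters most, since the wound may be right beside it. Cut distally past the fork, retaining a middle cerebral stump and the proximal anterior cerebral artery.
5. Survey from the proximal end. Look for a breach with intact wall on both sides, and confirm it in sections if clot hides it.
6. If there is no breach, or it meets the cut edge, inspect the stump in the skull base. If that keeps happening, consider decalcifying and sectioning bone and artery together.

The evidence is limited, the bend is an unproven explanation, and these landmarks lack histological validation. Do the pilots before booking the microscope.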